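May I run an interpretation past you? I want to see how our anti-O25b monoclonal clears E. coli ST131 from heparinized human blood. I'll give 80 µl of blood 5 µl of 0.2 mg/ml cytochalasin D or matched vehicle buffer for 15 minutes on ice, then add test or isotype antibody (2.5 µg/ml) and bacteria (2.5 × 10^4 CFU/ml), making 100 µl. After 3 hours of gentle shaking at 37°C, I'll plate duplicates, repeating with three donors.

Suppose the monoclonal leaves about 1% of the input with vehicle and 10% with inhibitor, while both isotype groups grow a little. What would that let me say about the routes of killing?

Let's put in the numbers. We start with roughly 2,500 bacteria, assuming that density is final, and end with 25 or 250, so we need to plate much of each sample. Cytochalasin D ends up at 10 µg/ml, about 20 µM, which should block ingestion well. It enters cells quickly on warming, so the cold preincubation should allow little escape.

Could it kill phagocytes or disturb complement? It acts on actin, which complement lysis does not need, and three hours is unlikely to cause extensive cell death. Losing phagocytes would mostly duplicate the intended block anyway. It can enhance degranulation, but growth in the inhibitor-plus-isotype group argues against substantial nonspecific killing, and the solvent is matched.

Could the antibody merely clump bacteria and lower the colony count? We would need about ten bacteria per clump. At this low density, among vastly more blood cells, they meet too rarely for that to be a likely explanation.

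We can therefore say that the antibody promotes both phagocytic and non-phagocytic killing. Tenfold greater survival with inhibitor supports a contribution from actin-dependent uptake, while the remaining 90% fall from input shows substantial killing without it, most likely through complement lysis. We should not turn that into a 90:9 split, because both routes compete for the same bacteria while survivors multiply. To name complement definitively, we could add C5 blockade alongside cytochalasin and see whether the remaining killing disappears.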